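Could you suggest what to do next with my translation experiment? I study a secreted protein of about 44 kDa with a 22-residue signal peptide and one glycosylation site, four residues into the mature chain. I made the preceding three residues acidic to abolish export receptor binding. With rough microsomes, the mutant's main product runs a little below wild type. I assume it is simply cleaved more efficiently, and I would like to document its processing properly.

Your signal peptide weighs about 2.4 kDa (22 × 0.11), much the same as one glycan, so size alone cannot support that reading. Both proteins may be fully cleaved. Acidic residues ahead of such an early sequon can prevent its use, while wild type gets glycosylated despite engaging the receptor beside it. This does not happen with every mutant or in every lab, so check it directly.

Start by replacing the acceptor asparagine with glutamine in wild type, in your mutant and in a cleavage-blocked construct. Translate these alongside your original pair, treat half of each with proteinase K, and run the 17 kDa marker off the gel.

Among protected bands, a mutant matching the first two standards below wild type is cleaved and lacks its glycan. If it sits above its glutamine partner, it is glycosylated. If those two standards differ, consult the blocked construct to tell failed cleavage from altered charge. Confirm with Endo H, which lowers only glycosylated bands.

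Should the glycan be absent, verify that glycan-free wild type binds and is secreted, then compare the motifs in that background.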